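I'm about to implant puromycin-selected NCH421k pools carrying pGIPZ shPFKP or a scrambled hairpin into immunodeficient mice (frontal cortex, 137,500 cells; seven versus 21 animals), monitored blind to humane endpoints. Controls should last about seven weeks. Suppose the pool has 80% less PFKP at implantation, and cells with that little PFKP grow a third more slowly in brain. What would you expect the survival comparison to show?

If the tumours reach endpoint at a similar size, and yours grow at two thirds of the control rate throughout, seven weeks becomes about ten and a half. But this is a pool, so the 80% is an average. Some cells will have weak knockdown, some may silence the hairpin once they're off puromycin, and those will gain ground. Do they have time to erase the effect?

Going from 137,500 cells to a terminal burden of roughly 50 to 100 million takes about nine net doublings. In those seven weeks, well-suppressed cells manage six, so escapers gain only about eightfold. If a tenth of the pool grows at full speed from the start, the mixture reaches endpoint at about nine weeks. Even a fifth, which is about the most that an 80% average allows for fully expressing cells, gives roughly eight and a half. Later silencing would trim the gain further, but it wouldn't give back the time already lost.

Seven against 21 animals should be enough to detect a shift of that size by log-rank test, provided the controls cluster within a week or so of their median. PFKP may well have partly recovered in the endpoint tumours, which would fit this picture.

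I'd expect the knockdown mice to live longer, with a median of roughly nine to ten weeks against seven, and still eventually to reach endpoint with tumours.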